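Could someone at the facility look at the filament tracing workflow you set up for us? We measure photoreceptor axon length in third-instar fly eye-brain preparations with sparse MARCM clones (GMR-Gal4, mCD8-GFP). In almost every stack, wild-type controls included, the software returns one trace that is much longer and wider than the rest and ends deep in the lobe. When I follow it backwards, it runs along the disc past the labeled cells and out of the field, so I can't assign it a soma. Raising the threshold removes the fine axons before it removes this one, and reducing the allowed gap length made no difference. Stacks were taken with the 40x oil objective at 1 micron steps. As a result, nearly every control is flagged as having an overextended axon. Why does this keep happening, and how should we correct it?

That trace is almost certainly Bolwig's nerve, the larval photoreceptor bundle. It expresses GMR-Gal4 and normally ends deep in the lobe. Expect it to be GFP-positive despite Tub-Gal80, even without clones. Its somata lie beside the mouth hooks, outside your field. Because it is bright and continuous, threshold and gap settings won't remove it.

1. Confirm in a few raw stacks that it continues anterior to the morphogenetic furrow, toward the antennal disc. Unshocked larvae of the full MARCM genotype should show it too.
2. Accept only traces connected to a labeled soma behind the furrow, or mask the nerve in 3D before tracing. Avoid length cutoffs, which would discard real overextension.
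3. Rerun your existing stacks, checking that traces don't jump onto the nerve in the optic stalk. Clone-free preparations should now give zero axons.

If controls still get flagged for thin axons, check for R7 and R8, which normally pass the lamina to reach the medulla.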